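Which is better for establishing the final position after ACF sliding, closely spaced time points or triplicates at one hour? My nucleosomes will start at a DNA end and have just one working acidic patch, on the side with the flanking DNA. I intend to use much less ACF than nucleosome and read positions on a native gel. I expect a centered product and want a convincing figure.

Choose a time course, but change the enzyme level and the last sample. Under limiting ACF, your type of nucleosome can center promptly and then need overnight to days to show further movement toward an end. Dense early sampling and one-hour triplicates could both give a very reproducible picture of an intermediate. They would suffice for detecting activity, and the early series would also measure loss of the starting band.

For a final position, run one series with excess enzyme, such as 100 nM ACF on 40 nM nucleosomes with 2 mM ATP. Also let your usual reaction go overnight. Extend to about four days only if those disagree, the bands continue changing or you cannot run excess ACF. The slow timing is known for one fly ACF preparation on 601 DNA, so let your own lanes guide you.

Include wild-type and no-ATP tubes for the full duration. Movement without ATP, or wild type that decenters or falls apart, means you must fix stability before trusting late samples.

If both tests remain centered, go ahead with the short triplicates. If onward movement appears only in the asymmetric substrate with ATP, show both phases and describe centering as transient.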